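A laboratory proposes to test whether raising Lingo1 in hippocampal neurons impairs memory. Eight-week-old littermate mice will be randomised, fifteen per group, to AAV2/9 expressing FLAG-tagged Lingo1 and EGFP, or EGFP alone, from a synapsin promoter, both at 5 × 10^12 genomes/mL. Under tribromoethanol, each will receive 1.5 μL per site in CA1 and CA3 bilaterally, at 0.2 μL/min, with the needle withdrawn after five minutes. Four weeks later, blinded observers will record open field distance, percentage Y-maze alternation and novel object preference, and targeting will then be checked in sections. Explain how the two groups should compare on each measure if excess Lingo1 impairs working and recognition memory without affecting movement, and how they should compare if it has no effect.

Following the vector from the needle, each site receives 7.5 × 10^9 genomes, or 3 × 10^10 per mouse, which is within the usual range for hippocampal work. Some may track up the needle or reach neighbouring tissue, but slow infusion and the five-minute wait limit reflux, and your sections will reveal substantial misses. Synapsin favours neuronal expression, and four weeks allows it to build. Since soluble EGFP marks transduced cells while Lingo1 travels to membranes, FLAG staining in those sections is the better guide to where the added protein ends up.

Could infection or EGFP itself alter behaviour? Both can stress neurons at high levels, but your controls share the capsid, dose, promoter, reporter, anaesthetic and needle injury. To mislead you, the damage would have to push controls nearly to chance or be substantially greater in the Lingo1 group for unrelated reasons. Neither is likely here, and the EGFP-only vector will, if anything, make more EGFP. At the final step, reduced movement could distort the memory scores, but surgical recovery will be long complete and your open field addresses that directly.

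If excess Lingo1 impairs working and recognition memory without affecting movement, you should see similar open field distances, but lower Y-maze alternation and lower novel object preference in the Lingo1 group. As rough guides, controls might score 60 to 70% on both, with Lingo1 mice falling towards about 50%, though not necessarily reaching it. If Lingo1 has no effect, the groups should be similar on all three measures, with both alternating above chance and preferring the novel object. The design supports that comparison as it stands.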